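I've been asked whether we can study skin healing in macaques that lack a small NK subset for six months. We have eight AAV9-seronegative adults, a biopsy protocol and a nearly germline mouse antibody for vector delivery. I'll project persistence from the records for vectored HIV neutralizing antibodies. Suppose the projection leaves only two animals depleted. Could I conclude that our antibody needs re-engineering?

My forecast would come entirely from one class of subject and be applied to another. Such forecasts carry over the first class's peculiarities, making the newcomer look more like it than it is. Ordinary mice often bury about half the marbles offered, for instance, which badly overpredicts burying by mothers with their pups.

The peculiarity here is probably heavy somatic mutation, which goes with anti-drug responses in HIV antibodies and which ours lacks. So I'd probably overestimate failure, and might sacrifice affinity in needless framework grafting. The projection can't justify that.

Mouse variable domains don't in themselves doom a vectored antibody. A simple chimera can keep macaques depleted for about nine months without immunosuppression, though the evidence is one antibody in a few SIV-infected animals. I'll pilot our unchanged domains on rhesus IgG1 with the half-life-extending LS substitutions, in AAV9 carrying three miR-142 target sites. Each animal gets 3 × 10^12 genome copies/kg across six intramuscular sites. I'll consider re-engineering if anti-drug antibodies climb while serum antibody collapses and the cells return.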